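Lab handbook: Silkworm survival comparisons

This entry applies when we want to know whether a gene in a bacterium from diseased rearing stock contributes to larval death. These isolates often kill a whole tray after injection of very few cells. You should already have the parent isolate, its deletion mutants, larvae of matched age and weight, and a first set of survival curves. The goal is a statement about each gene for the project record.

1. Dilute the parent in threefold steps until some injected larvae survive. This matters most, because even a few dozen cells can let a mildly defective mutant kill as well as its parent.
2. Test every strain at the dose where the parent kills 90–95%, and at three times that dose. Keep the lower dose even if another mutant already looks strongly attenuated, since that says little about sensitivity to small defects.
3. Calculate exp(−m), the fraction left uninfected at a mean of m cells. If it approaches the surviving fraction, your survivors may simply have received nothing.
4. Plate all inocula, because slight underdosing resembles attenuation.
5. Keep scoring well after the high-dose larvae die, because smaller inocula kill later.
6. Compare each mutant with the concurrent parent by log-rank test at each dose. Record death times and final survival, as either may change.
7. Repeat from independent cultures, and complement where possible to tie the effect to the gene.

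These targets rest on limited fly work, so titrate each isolate yourself. Further dilution is unlikely to help if many larvae already survive the parent.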